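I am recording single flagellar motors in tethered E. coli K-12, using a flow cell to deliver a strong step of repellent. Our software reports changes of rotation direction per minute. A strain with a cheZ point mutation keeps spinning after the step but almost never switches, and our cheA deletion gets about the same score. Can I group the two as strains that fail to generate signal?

Check which way they spin first. A motor with very little phosphorylated CheY stays counterclockwise, while one with a great deal stays clockwise, and both score near zero switches. CheZ removes that phosphate, so a weakened CheZ plus strong repellent could stop switching through excess signal. Myxococcus FrzE receiver mutants, which also lack a brake, similarly go from unusually frequent reversals at low stimulus to almost none at high stimulus.

Record wild type and both mutants in buffer, then at increasing repellent steps through the wild-type plateau, sampling densely near half that dose. Use the same time window after each step, since cells adapt. Let the fitted curve fall, and compare strains on either side of any crossover. A severe allele may already be mostly clockwise in buffer.

Next, modestly reduce kinase activity in the cheZ strain. Restored switching supports excess signal, because a signal-starved motor would gain nothing. Confirm with an activating receptor allele in place of repellent to exclude chemical damage. Throughout, count only true changes of rotation, excluding stalls, and divide by recording time.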